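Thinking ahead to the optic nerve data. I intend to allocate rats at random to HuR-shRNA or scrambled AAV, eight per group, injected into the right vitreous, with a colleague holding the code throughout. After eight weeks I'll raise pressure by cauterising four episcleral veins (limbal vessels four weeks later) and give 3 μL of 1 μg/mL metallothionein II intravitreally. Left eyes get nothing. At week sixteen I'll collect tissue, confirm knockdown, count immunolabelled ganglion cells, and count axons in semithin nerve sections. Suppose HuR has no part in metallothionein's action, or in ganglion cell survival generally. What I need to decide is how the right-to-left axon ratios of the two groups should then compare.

Let's put the two right eyes side by side. Both get vector, raised pressure and metallothionein, and on our supposition the loss of HuR changes nothing about survival. Eight weeks comfortably exceeds the roughly three or four that AAV needs for expression. The two cauterisations then leave eight and four weeks for injury to show, against the few weeks that damaged axons take to degenerate recognisably.

Could manual cautery injure one group more? It will certainly vary between rats, but allocation is random and the surgeon doesn't know the code, so there is no reason for it to favour a vector. If we take a rough standard deviation of 0.15 for the ratios, eight per group gives a standard error of 0.075 for the difference. A chance gap of 0.1 would be unsurprising, while 0.25 would be hard to explain that way. Pressure records would help us recognise an unlucky imbalance.

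Next, does the metallothionein last? We are giving 3 ng, about half a picomole, or roughly 10 to 20 nM in the vitreous. A protein this small probably clears over hours to days, while the injury continues for weeks, so protection may be slight. That affects how far both ratios fall, but it cannot separate the groups.

We should therefore expect about the same right-to-left axon ratio in both groups, with both below one if the pressure rise is sustained and protection is incomplete. Confirmed knockdown would not change that prediction. The reverse inference is weaker, because without a group lacking metallothionein, equal ratios would not tell us whether there was any protection for HuR to mediate.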